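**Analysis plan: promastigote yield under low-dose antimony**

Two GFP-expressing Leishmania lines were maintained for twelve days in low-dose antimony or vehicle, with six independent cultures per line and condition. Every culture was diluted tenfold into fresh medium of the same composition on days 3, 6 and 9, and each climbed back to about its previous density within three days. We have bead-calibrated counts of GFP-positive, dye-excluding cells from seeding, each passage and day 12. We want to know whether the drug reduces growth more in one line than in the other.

**Choice of endpoint.** Viability staining misleads when treatment leaves cells arrested, because they can remain intact and fluorescent without being able to divide again. Recovery must then be measured as the fraction of washed cultures that regrow. Here, every culture repeatedly made up a tenfold dilution while still in the drug, so these populations are demonstrably multiplying. We will use the viable counts as usual, with no washout experiment.

**Steps**

1. We will apply the same gates to all samples, set from unstained, GFP-negative and heat-killed controls. Samples will be excluded only for recorded contamination or instrument faults.
2. We will calculate viable cells per millilitre as gated events divided by bead events, multiplied by the bead concentration in the tube and by any dilution made for staining.
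3. For each three-day interval, we will calculate population doublings as log2(final viable density / starting viable density), using the density after dilution as the starting value.
4. We will add the doublings across the four intervals and divide by twelve. This gives one growth rate per culture, so repeated counts are not treated as independent replicates.
5. We will fit a linear model of growth rate on line, treatment and their interaction. The interaction, with its 95% confidence interval, estimates how much the drug's effect differs between lines.
6. We will inspect the residuals and use a model with separate group variances if the spreads clearly differ.
7. We will plot every culture's absolute counts and growth rate, so that baseline differences between lines remain visible.

**Interpretation.** A larger fall in doublings per day will be read as stronger growth inhibition at this dose. If the interval for the interaction includes zero, we will report that no difference was resolved and state the range of effects still compatible with the data. Conclusions will apply to promastigotes at the tested concentration.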